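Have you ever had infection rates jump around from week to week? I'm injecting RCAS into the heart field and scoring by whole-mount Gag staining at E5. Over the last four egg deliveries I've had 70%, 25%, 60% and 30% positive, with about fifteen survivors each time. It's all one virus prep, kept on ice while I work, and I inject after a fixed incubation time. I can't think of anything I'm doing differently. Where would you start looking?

I'd start with embryo stage, because a fixed incubation time gives different stages as egg age and shipping temperature vary. With fifteen embryos, chance alone can move you about 25 points either way, so some of this is probably noise.

1. Stage every embryo, inject within a narrow HH window, and store eggs at about 15°C for under a week.
2. Use a fresh virus aliquot each session and titre the leftovers on DF-1s. Simple decay wouldn't rebound, but aliquots can differ. Add Fast Green to confirm delivery.
3. Ask whether deliveries come from different flocks, since susceptibility varies. If so, request a single SPF flock.
4. Check your scoring. Even SPF embryos can make endogenous Gag, which could inflate some weeks, though how often in heart is uncertain. Confirm positives by in situ for your insert or your vector's subgroup-specific envelope sequence.

Next time, inject stage-matched embryos from two deliveries with one aliquot and stain them together, including at least eight uninjected controls from each, since only some may make Gag. A large remaining gap points to the eggs.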